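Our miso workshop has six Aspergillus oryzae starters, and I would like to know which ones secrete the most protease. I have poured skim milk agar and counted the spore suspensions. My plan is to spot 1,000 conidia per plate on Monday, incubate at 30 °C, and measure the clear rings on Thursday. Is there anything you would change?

On Thursday, mark the colony edges and refrigerate the plates at 4 °C for seven days, protected from drying, before measuring. A. oryzae can cover its halo as it forms, so a good producer may look negative. Reading earlier may fail too, because little enzyme has accumulated. Cold essentially stops the colony while secreted protease keeps diffusing and digesting, letting the ring emerge.

On day 10, check that colonies stayed at their marks. Report colony diameter C, clearing diameter H, and width (H − C)/2. Confirm important differences with supernatant assays.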